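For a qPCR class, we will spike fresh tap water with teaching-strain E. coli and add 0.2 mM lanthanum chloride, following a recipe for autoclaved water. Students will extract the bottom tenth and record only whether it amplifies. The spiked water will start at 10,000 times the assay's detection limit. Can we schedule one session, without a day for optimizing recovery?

This moves a recipe from treated to untreated water, where its performance may change. Lanthanum can stop concentrating bacteria in fresh tap water, probably through insufficient alkalinity, which is why quantitative work calls for 20 mM bicarbonate first.

To spoil a yes-or-no exercise, though, the loss must push the target below detection. Even 1% capture into a tenth of the volume leaves about 1,000 times your limit. Capture may well be poor, but the answer will be the same, so book one session and proceed as drafted.

1. Add lanthanum chloride to 0.2 mM.
2. Mix for 20 minutes and settle for 60.
3. Remove the upper 90% and homogenize the rest.
4. Extract, amplify and record the result.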